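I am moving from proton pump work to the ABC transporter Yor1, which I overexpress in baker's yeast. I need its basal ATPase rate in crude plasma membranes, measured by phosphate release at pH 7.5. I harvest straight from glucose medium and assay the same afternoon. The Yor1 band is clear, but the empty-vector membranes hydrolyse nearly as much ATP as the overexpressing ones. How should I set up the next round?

Most people would first add vanadate and take the inhibited fraction as transporter activity. However, vanadate also blocks Pma1, which your handling keeps highly active. Suppress that pump during preparation instead. Glucose starvation cuts it to about a fifth, frozen storage roughly halves it even in glycerol, and both together can push it below detection.

Hold both strains in ice-cold water for an hour, prepare membranes, store them at −20 °C for several days and thaw once. Subtract the empty-vector rate from the Yor1 rate. Match storage times, since the transporter itself may lose up to about half its activity.

Suppression may differ with strain, pH and freezer temperature, so verify it in empty-vector membranes alongside a fresh, unstarved portion. Remaining Pma1 equals the activity removed by 400 µM vanadate less that removed by 40 µM oligomycin, provided no oligomycin-resistant transporter is present. Expect some vanadate sensitivity to persist, possibly all of it oligomycin-sensitive background. Whenever Pma1 itself is your target, use that correction with fresh, unstarved membranes.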